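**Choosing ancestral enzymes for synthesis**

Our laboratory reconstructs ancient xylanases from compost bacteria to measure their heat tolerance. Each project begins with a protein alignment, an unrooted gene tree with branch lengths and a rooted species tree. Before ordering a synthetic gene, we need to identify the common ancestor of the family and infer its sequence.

Most people would first accept the cheapest root from default reconciliation. With heavy horizontal transfer, that root tends to lie near a tip, so the supposed ancestor may be a recent enzyme.

1. Start with minimal ancestor deviation (MAD) rooting, because it tolerates transfer and topological error. It minimizes the root mean square of 2d(a,i)/d(i,j) − 1, where d measures path length and a is the ancestor of each leaf pair i, j.
2. Reconcile that tree with the species tree and calculate transfers per leaf, because this determines which root to trust.
3. Keep MAD above roughly 0.05, or 0.1 for an essentially correct tree. Raising the transfer cost does not rescue these families.
4. Otherwise, reroot by parsimony with losses costing 1, duplications 2 and transfers 5. Expensive transfers give better roots than the default 3, even where genes move often. This advice covers root placement only.
5. Infer the sequence at the chosen root. If lineages differ greatly in rate, compare sequences from neighboring root positions before ordering, because MAD is then less dependable.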